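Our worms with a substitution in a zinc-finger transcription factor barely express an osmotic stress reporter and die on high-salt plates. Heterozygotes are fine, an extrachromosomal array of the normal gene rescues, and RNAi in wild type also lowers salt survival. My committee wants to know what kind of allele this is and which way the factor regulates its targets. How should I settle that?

Most people would add another rescue line and repeat the survival curves. However, a gain-of-function protein trapped as a repressor can also be recessive and rescuable, and RNAi would mimic its salt sensitivity by preventing induction.

Instead, deplete the factor in your mutant, alongside wild-type and empty-vector controls. If fluorescence returns, the altered protein was silencing the reporter, even if survival remains poor. No change is inconclusive until you confirm depletion.

For regulatory direction, compare native targets in nulls and wild type on normal and high salt. Lost induction shows a positive role, while normal basal expression leaves repression possible.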